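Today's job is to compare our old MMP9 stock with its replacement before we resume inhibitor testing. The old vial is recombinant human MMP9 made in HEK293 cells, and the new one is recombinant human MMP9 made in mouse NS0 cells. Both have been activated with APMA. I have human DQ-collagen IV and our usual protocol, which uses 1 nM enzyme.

Both vials contain the human enzyme, whichever cells produced it. I would hesitate over mouse MMP9, which reportedly gives no detectable signal on human collagen IV at 1 nM even when active. A mouse host does not change the encoded protein, so our usual assay applies.

I will run dilutions around 1 nM on 25 µg/ml collagen for three hours at 37°C, then compare blank-subtracted initial slopes per unit enzyme in the proportional range. If the new vial stays flat while the old one works, I should suspect its activation or quality.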